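One glowing dot inside a cell can conceal several silica nanoparticles, even under a super-resolution microscope. Without serum, whose proteins probably keep them apart, the particles form masses that software cannot divide at all. A tally of dots therefore falls short of the particles present.

Electrical recordings can hide multiples too. At hyperexcitable fly synapses, the small spontaneous signals usually attributed to one vesicle of transmitter are oversized, probably because several vesicles discharge together. Using them as a yardstick underestimates how many vesicles a nerve impulse releases.

Either instrument, unable to resolve a group, reports too few units with too much in each.

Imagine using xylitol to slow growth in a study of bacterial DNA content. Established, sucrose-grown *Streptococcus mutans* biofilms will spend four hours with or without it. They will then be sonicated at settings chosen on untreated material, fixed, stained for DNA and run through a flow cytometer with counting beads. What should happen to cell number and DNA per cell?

The cytometer's equivalent of the dot or the electrical signal is an event, one object crossing its laser. Attached bacteria cross together and pool their fluorescence. If treatment leaves more of them attached, expect fewer events and a bright tail, easily misread as cells that have stopped dividing while continuing to copy their chromosomes.

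For this organism, such uneven dispersal is a known problem. Although xylitol inhibits growth, four hours of it can strengthen an existing biofilm, apparently by inducing a surface protein that binds the surrounding sugar polymers. Settings adequate for controls then leave large aggregates. Before fixing anything, sonicate pilot films for 4, 8, 12 and 16 ten-second cycles, and examine at least three microscope fields from each. Adopt for both groups the shortest treatment that reduces xylitol films to singles and pairs, after checking that control cells survive it.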